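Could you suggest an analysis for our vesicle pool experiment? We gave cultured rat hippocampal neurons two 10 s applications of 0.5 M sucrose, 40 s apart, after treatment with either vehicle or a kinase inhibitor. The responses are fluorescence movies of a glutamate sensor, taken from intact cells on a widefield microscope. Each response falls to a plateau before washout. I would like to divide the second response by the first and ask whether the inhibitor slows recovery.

Go ahead with that ratio. Paired sucrose responses can mislead in whole-cell voltage clamp, where the first application can raise access resistance and shrink the second current. Your signal is light from intact cells, so no pipette resistance enters the measurement and that correction is unnecessary.

Subtract background, check for bleaching, movement and sensor saturation as usual, and integrate each transient above its plateau. Divide the second integral by the first for each cell, then compare recovery at 40 s between inhibitor and vehicle across independent cultures.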